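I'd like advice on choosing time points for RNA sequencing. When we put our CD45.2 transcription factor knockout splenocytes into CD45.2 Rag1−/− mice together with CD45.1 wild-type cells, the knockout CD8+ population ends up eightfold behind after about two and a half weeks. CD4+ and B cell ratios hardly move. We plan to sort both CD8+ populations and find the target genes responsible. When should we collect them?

First repeat the transfer with a matched group in which wild-type CD45.2 littermate cells face the same competitors. Congenic background alone can leave CD45.2 CD8+ cells two- to tenfold behind in these hosts while sparing CD4+ and B cells, so your sequencing might only describe a strain difference. Calculate log2(output ratio/input ratio) for each recipient's CD8+ cells, with CD45.2 as the numerator in both ratios. Subtract the control mean from the knockout mean. Choose sequencing times once the confidence interval supports a deficit and it follows genotype in a marker swap.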